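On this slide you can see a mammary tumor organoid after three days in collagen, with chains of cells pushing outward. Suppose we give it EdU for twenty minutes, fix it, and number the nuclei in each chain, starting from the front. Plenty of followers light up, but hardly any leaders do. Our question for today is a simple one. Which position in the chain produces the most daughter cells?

It may well be the front. EdU shows where DNA gets copied, but division comes hours later, and G2 cells tend to trade places toward the tip. Two-color FUCCI won't rescue you, because S and G2 share a color.

So count G2 separately, as cells with cytoplasmic cyclin B1 and no phospho-histone H3, and divide by the EdU count at each position. If that ratio climbs toward the leader, suspect drift. Not every laboratory sees this, so film your own chains and compare divisions per cell-hour before answering.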